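To find genes that shape fat droplets, people image yeast that store only steryl esters. I read that even losing seipin, a key assembly protein, looks mild at 30°C. Growth at 37°C exposes it, probably partly by increasing the stored fat.

Aspergillus niger also needs provoking. Ordinary plates yield almost no resting bodies from parent or mutant, whereas detergent in malt agar induces them, by an unknown route. The common pattern is that default conditions give the normal strain no chance to excel.

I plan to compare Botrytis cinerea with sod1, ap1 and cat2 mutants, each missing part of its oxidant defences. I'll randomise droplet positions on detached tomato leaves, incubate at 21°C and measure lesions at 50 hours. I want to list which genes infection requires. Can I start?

I too have one default condition, which could flatten real differences by demanding too little. Tomato is my cool flask or plain agar, and I'd probably cross off genes that matter. It largely masks detoxification defects, though a feebler burst is just a hypothesis. Even AP1, once considered dispensable, contributes on most other test hosts.

No one host reveals everything, so first I'll add attached bean, Nicotiana benthamiana and Arabidopsis, five plants each in three simultaneous comparisons of all strains. I'll fit strain × host before pooling anything. Then I'll see whether burst-impaired RBOHD Arabidopsis improves the mutants proportionally more than the parent, which would tie their defects to host oxidants.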